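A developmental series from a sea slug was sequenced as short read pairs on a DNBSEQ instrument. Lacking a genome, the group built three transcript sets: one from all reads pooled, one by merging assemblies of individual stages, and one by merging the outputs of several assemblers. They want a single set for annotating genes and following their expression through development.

Begin with how reads arise. A transcript is sampled according to its abundance, and a fragment is sequenced. Therefore, P(read) = Σ abundance(contig) × P(read | contig), summed over contigs.

Omit an expressed transcript, and all its reads become very improbable. Duplicate it, as merging often does, and the copies share its abundance, leaving the sum unchanged. A false join affects mainly the pairs near the junction. RSEM-EVAL builds on this likelihood and penalizes size, but gains from explaining more reads can outweigh that penalty.

TransRate instead assesses each contig's read support. Duplicates compete for reads and leave bases uncovered, whereas a correct fragment can look excellent. Choosing either score therefore largely chooses the winner.

It follows that you should compute both, using identical reads and one length cutoff. Observed disagreement varies by lab and settings, so compare your rankings. Resolve conflicts by measuring recovery through complete BUSCOs and proteins spanned by single contigs, and redundancy through duplicated BUSCOs and uncovered bases. Eliminate fragmented or incomplete sets, then keep the leanest of comparable completeness.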